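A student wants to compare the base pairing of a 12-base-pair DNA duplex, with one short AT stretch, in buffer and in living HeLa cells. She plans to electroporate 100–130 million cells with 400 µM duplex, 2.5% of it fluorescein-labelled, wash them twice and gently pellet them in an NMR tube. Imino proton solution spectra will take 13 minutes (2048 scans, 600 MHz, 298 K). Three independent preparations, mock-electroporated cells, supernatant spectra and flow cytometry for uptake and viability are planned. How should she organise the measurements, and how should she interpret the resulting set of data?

Most of the 400 µM duplex stays outside the cells and leaves in the washes. The retained fraction, perhaps giving roughly ten micromolar in the pellet, may remain intracellular or leak out. Leaked duplex tumbles freely and gives sharp, buffer-like peaks, so a modest amount could mislead. However, 13 minutes allows little deterioration, and the planned supernatant spectra and viability measurements test this directly.

Inside cells, duplex may remain free, bind large partners or be degraded. Large complexes become too broad to see, while single strands and nucleotides lose their imino signals through water exchange. Fluorescein survives these fates, so cytometry establishes uptake rather than integrity. Such losses should mainly weaken the spectrum, without creating a false duplex pattern.

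The remaining imino protons also exchange with water, especially at the ends and AT pairs. Cellular exchange catalysts and slower tumbling can weaken these peaks without any loss of pairing.

The design is sound. She should first record the duplex at 298 K in buffer approximating intracellular pH and salt. For each preparation, she should take a cytometry aliquot, acquire the cell spectrum promptly, then collect supernatant for an identical acquisition and recheck viability. Mock cells supply the background. Given good uptake, high viability and negligible supernatant signal, the likeliest result is broader peaks at nearly unchanged shifts, showing that the observable intracellular duplex retains its base pairing. Reproducible shifts would indicate altered local structure or environment, while weaker AT peaks alone would require exchange measurements before being attributed to increased opening.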